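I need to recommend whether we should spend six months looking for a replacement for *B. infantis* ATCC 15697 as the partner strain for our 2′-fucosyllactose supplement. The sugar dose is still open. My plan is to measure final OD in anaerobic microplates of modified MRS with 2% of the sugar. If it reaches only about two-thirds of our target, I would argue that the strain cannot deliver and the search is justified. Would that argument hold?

Final OD can fall as sugar concentration rises, and for this strain, 2% 2′-fucosyllactose gives little more than half the OD reached at 0.4–0.8%. Two-thirds of target at 2% could therefore become a pass with less sugar, so my argument would fail and might waste six months. I'll first run 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2% at equal medium strength, reading resuspended wells at 72 hours. I'll recommend the search only if the strain misses our target near its own peak.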